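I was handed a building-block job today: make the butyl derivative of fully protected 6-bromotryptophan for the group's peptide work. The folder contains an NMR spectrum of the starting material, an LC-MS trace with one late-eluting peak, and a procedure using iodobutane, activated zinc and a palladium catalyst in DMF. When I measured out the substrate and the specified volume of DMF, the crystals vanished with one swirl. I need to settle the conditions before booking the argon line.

A hasty plan would mistake that late peak for a reason to change solvent. I would want DMF/DMSO, at 3:2 to 3:1, for a hydrophobic peptide that dissolves poorly in DMF, since that goes with stalled Negishi coupling and heavy bromine loss. But I have a single protected amino acid, and I watched it dissolve at reaction strength. I will therefore follow the procedure in dry, degassed, neat DMF, stirring under argon at 40 °C for 24–48 hours. Afterwards I will integrate product, remaining bromide and debrominated material separately, as usual.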